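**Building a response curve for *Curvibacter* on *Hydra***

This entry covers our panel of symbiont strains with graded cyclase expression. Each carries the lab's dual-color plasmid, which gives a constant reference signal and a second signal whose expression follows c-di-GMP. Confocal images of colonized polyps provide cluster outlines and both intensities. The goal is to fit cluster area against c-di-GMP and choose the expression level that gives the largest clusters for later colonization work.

1. Before fitting, prepare a GFP-only counterpart of every strain. Sensor expression climbs along the panel, so interference with clustering could create a false plateau or downturn and make you choose the wrong optimum.
2. Colonize separate polyps with each version, keeping dose and imaging time equal. A sensor can work in culture yet disturb behavior on a host.
3. Obtain every area and count from the GFP polyps, zeros included. Allocate most animals here, because size differences can be hard to resolve.
4. Check area, number and compactness between counterparts, working down from the strongest signal. Disruption has been seen with only one sensor and strain, so no safe threshold is known.
5. For matching strains, plot GFP area against (responsive − background)/(reference − background). Only these ratios describe normally clustering cells.
6. Leave mismatched strains off the curve and do not extrapolate to them, since their levels on the host are unknown. List their GFP areas separately, with readings from culture and inoculation medium marked as indirect.
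7. Choose the expression level using GFP areas from the whole panel. The best strain may be one that could not be plotted.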